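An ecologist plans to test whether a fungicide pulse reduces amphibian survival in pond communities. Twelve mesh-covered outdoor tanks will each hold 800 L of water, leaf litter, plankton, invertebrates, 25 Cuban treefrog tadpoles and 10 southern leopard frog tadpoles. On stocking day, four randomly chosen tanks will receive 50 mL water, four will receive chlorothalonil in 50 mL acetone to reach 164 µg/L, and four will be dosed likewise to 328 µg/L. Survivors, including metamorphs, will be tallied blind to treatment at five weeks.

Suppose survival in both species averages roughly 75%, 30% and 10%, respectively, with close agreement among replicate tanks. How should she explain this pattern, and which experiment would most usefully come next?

My first thought is that the controls receive water, so acetone accompanies the fungicide. Could it explain the deaths? Fifty millilitres in 800 L is about 0.006% by volume, or 50 mg/L, roughly a hundredfold or more below acutely lethal levels for aquatic animals. It would have to be extraordinarily potent to cut survival from 75% to 30%. Both fungicide groups also get the same amount, so acetone alone cannot explain the further fall to 10%.

Microbes will consume oxygen as they degrade the acetone, and there is enough carbon to cause a dip. But that demand is spread over days while acetone evaporates and the tanks reaerate, and tadpoles can breathe at the surface. I think it an unlikely explanation for losses this large.

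What I can't tell from a five-week count is how the fungicide kills. Chlorothalonil reacts with cellular thiols and is highly toxic to aquatic animals, but it could also harm tadpoles by altering their algal food or the rest of the community. It disappears from water fairly quickly, so direct poisoning should cause deaths within days. Food shortage would act later and would probably slow growth before killing so many animals of both species.

I would therefore explain the pattern as dose-dependent mortality caused by chlorothalonil, with survival reduced by about 60% and 87% relative to controls, most likely through direct toxicity. The most useful next experiment is to expose each species alone in the laboratory, at the stocking stage and with adequate food and oxygen, to a series running from a few µg/L to 328 µg/L. She should measure the concentrations, include the usual water and solvent controls, and record deaths daily. Rapid deaths at the tank concentrations would show that direct toxicity is sufficient, whereas good survival would point towards community effects or interacting outdoor stresses.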